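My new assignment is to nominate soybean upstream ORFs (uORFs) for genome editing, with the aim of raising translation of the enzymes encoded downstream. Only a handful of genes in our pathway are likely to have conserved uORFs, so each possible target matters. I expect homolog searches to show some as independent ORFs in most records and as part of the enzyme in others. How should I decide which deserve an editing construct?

I should keep conserved candidates that are fused in less than 0.3 of homologous transcript records, and test doubtful ones before editing. Striking out everything with widespread fusions could remove a useful target, since the regulatory S-adenosylmethionine decarboxylase uORF itself scores around a quarter. The cutoff is a practical choice, with no proof that it is superior.

For each candidate I need at least ten transcripts whose largest ORF matches the enzyme. I will count uORF matches within that ORF, in any frame, and divide by all matches, fused and separate.

A suspected enzyme fragment can also score a quarter, so widely fused or borderline targets merit a reporter assay. I will compare the native leader with a version frameshifted through the conserved region and returned to frame before the stop. Activity gets normalized to a co-transfected control and then divided by normalized reporter mRNA. More translation from the mutant would indicate sequence-dependent repression, whereas a negative result leaves other conditions open.

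Doubtful targets will stay in reserve, and I will promote those that show repression.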